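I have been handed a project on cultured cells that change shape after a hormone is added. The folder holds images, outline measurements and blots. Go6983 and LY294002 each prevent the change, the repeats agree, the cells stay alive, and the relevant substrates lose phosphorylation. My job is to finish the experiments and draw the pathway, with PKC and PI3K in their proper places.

Before I draw two kinases, I should ask whether one target explains both hits. Both drugs reportedly affect L-type calcium channels. Each could inhibit its kinase while stopping the shape change through the channel, and every control in this folder would look the same.

I will list off-targets at our doses and check that these cells have functional channels. Above all, I need chemically unrelated inhibitors: a PKC pseudosubstrate, and wortmannin at up to 1 µM. Wortmannin decays, so I will replenish it and follow phospho-Akt. If a second inhibitor suppresses its kinase but spares the response, the original hit was probably off-target.

I will also try nifedipine and diltiazem, titrating every drug with and without hormone. High doses of those blockers have their own off-targets, so a channel claim would need knockdown and calcium measurements. PMA alone will test sufficiency, although it misses atypical PKCs.

A kinase goes into my diagram only when independent perturbations agree. Until then, I can only call the response sensitive to these drugs.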